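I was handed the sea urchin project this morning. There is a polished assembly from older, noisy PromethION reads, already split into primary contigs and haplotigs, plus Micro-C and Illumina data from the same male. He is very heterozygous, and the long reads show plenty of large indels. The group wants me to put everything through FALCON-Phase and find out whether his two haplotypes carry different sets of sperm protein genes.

What could make a gene disappear before I even look for it? Suppose a haplotig finishes inside one of those indels. Its tip won't match the primary, and FALCON-Phase ordinarily keeps just the stretch between the first and last matches. Having Nanopore and Micro-C data doesn't alter that step. I could lose tens of megabases without a warning.

I can't predict the amount for this animal, so I'll total the minced pieces against the input, setting unplaced haplotigs aside. If little is gone, I'll leave the code alone. If much is gone, I'll have the placement script write zero and the full haplotig length as start and end, leave the primary location as aligned, and redo mincing before phasing.

How will I know it worked? I'll run Merqury beforehand and again on the pooled phases. The half-depth peak of missing k-mers should hardly move, though that won't tell me each tip is phased correctly.

For the gene comparison I need unzip-style haplotigs against the phased primary. Pseudohaplotypes would fill gaps with primary copies and hide differences. I'll check candidate absences against depth and spanning reads.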